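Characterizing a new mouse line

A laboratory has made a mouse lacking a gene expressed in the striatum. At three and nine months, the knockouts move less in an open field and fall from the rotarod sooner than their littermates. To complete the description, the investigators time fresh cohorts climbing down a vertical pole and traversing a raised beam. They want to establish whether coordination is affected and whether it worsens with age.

Pair every completion time with an error count, and test for differences in both directions at each age. Neither inactivity nor a rotarod deficit guarantees a slow finish. Sliding, weak braking or eagerness to leave a height might each shorten a trial, although these explanations remain untested.

Established Huntington's disease models show why direction cannot be assumed. BACHD mice can outpace controls on both tasks while making more errors. N171-82Q mice can descend quickly when young, with males becoming slow later, whereas heterozygous zQ175 mice tend to be slow at six months. Even these patterns may not hold in every laboratory, so a new line needs its own pilot on the local apparatus.

From video, score starting latency, turning time and total time, together with slides, falls and foot slips. Compare genotypes using all trials, then using only controlled descents, and state how many trials each genotype lost. Finally, set the results beside rotarod performance. A knockout that finishes early but slips often should be described as poorly coordinated, and progression is better judged from errors than from time alone.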